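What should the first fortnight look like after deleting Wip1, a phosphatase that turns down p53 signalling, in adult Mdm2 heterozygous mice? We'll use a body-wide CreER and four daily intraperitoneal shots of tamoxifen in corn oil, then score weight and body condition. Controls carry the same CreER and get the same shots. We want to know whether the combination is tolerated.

Best answer: People will warn you about Cre toxicity, but your Cre-positive controls already allow for its ordinary effects.

They can't allow for removing the damping from an alarm system by a method that may itself trip the alarm. Normal tissue responds briefly and recovers, while undamped tissue may respond until it injures itself. Since only mutants suffer, the method escapes blame.

Your alarm is p53, and the possible trigger is oil and drug surrounding the bowel. You might see early diarrhea and weight loss confined to mutants, and declare the combination intolerable when another induction would have left them well.

I can't promise that for your cross. It does happen with E3-dead MDM2, where intraperitoneal tamoxifen can wreck the gut, probably by stressing it while p53 is primed, although matching subcutaneous doses are tolerated and switch the allele similarly. So add an approved subcutaneous arm to a small pilot. For mice above 20 g, use 3, 2, 2 and 2 mg on successive days in both arms. Weigh every day, and assess gut damage and deletion efficiency at days 5 and 10 before attributing any early illness to genotype.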